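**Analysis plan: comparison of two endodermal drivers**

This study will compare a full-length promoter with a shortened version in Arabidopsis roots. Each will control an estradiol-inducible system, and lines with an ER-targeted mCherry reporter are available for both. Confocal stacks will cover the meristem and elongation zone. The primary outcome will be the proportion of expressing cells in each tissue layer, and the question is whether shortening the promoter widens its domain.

**Reporter.** The primary outcome will be scored from ER-targeted CFP driven by each promoter. Induced ER-mCherry gives adjacent cells a dim nuclear and cytoplasmic halo, which a count of red cells could mistake for a wider domain. Movement of free mCherry is the suspected mechanism, but the analysis does not assume it.

**Line selection.** Seedlings will receive 10 μM β-estradiol for 24 hours. Lines must show clear endodermal CFP to qualify, since mCherry can be induced without detectable CFP.

**Background.** Wild-type roots will be acquired with identical settings, and matching signal will be scored as background.

**Scoring.** A positive cell must have a distinct ER network or perinuclear ring, whichever layer it occupies. Cells with only diffuse red signal will remain unassigned.

**Limits.** CFP and mCherry may differ in sensitivity, and meristem autofluorescence could mask faint CFP. Conclusions will therefore concern detectable expression.

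**Decision.** The shortened promoter will be called broader only if it reproducibly gives clear ER-localized CFP in additional cells or layers.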